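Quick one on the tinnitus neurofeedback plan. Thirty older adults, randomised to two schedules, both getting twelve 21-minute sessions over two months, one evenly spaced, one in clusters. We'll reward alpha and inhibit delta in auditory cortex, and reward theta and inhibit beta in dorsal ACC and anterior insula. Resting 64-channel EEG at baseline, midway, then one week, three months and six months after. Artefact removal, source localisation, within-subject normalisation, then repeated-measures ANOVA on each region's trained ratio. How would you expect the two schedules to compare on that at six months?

Both groups receive the same 252 minutes of training over the same two months, so any difference has to come from spacing alone. Spacing helps many kinds of learning, but here its benefit must transfer from the feedback task to resting EEG and then last six months without practice. With fifteen people per arm, you would need a difference of roughly one standard deviation for a good chance of detection. Any lasting spacing effect is probably much smaller.

Source leakage is another consideration. With 64 channels, auditory cortex and anterior insula will be imperfectly separated, and broad changes in alpha or drowsiness can move both ratios. That could account for much of an apparent regional change, but it should affect both arms similarly, so it limits anatomical claims more than the schedule comparison.

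Likewise, becoming familiar with the recording could shift resting ratios in everyone. Without a sham arm, a shared change cannot be assigned to neurofeedback, although the randomised comparison remains valid.

I would expect no detectable difference between schedules at six months, in either auditory alpha/delta or cingulate and insular theta/beta. Any rise seen at one week will probably have faded partly or wholly towards baseline in both groups. Report the baseline-adjusted difference at six months with its confidence interval, since a nonsignificant schedule-by-time interaction at this size would not establish equivalence.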